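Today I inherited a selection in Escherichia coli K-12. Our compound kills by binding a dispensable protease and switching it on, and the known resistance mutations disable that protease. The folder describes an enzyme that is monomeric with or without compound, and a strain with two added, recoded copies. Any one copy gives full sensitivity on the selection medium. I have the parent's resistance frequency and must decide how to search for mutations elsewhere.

A hurried forecast that this strain will escape as often as its parent would wrongly discard a sound design. That worry belongs to drug-activated oligomers, where an assembly-defective subunit can tie up its normal partners. It grows when the drug induces one locus so strongly that its product overwhelms the rest.

My protease stays monomeric even with compound bound, so there are no mixed complexes to spoil. If one gene breaks, either remaining gene supplies enough working enzyme to kill the cell.

I can go ahead with ordinary multiplication. Supposing each copy is lost at 10⁻⁶, three independent losses come to roughly 10⁻¹⁸. Even 10¹⁰ cells should yield none by that route. This calculation does not predict how often changes in entry, efflux or another target arise, and those are what I want to find.

I will grow independent cultures, spread large populations over enough plates and include the parent as a control. After restreaking survivors and confirming resistance, I will make the routine check of the constructs and send genomes for sequencing.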